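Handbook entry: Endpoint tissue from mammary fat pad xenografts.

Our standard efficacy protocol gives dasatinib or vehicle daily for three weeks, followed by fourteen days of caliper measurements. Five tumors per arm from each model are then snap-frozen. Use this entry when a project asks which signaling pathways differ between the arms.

Phosphorylation can remain depressed one to three weeks after prolonged dasatinib, long after plasma clearance.

1. Profile phosphotyrosine in endpoint tumors, including regrowing ones, because suppression can coexist with growth and escape RNA sequencing.
2. Normalize to immunoprecipitation supernatant medians, because phosphopeptide centering hides broad losses.
3. Compute log2(treated / vehicle mean) per model, because baselines vary.
4. Expect negative values for Src family kinases, their substrates, DDR1 and ephrin receptors, because all reflect dasatinib's targets.
5. Confirm duration with staggered harvests before quoting it, because supporting evidence is sparse.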